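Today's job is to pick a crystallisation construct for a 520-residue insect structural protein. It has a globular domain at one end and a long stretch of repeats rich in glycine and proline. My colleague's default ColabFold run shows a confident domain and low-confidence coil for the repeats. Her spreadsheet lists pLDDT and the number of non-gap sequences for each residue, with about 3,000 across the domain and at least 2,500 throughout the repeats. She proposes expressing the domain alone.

Before removing repeats on the strength of a predicted coil, I want to know that the prediction had something to work with. MMseqs2 sometimes aligns a globular domain and leaves the low-complexity sequence beside it almost uncovered. When that happens, the coil says little, and I would search again with Jackhmmer before excluding anything.

Her spreadsheet settles that question. There are at least 2,500 sequences at every repeat position, and these are non-gap counts, so domain-only hits cannot be inflating them. The repeats are covered nearly as deeply as the domain. I would expect little from another search, and I will use the models we have.

First, I will superimpose the five models on the globular domain and identify where its last consistent secondary structure element ends. I will compare that point with the drop in pLDDT.

Second, I will inspect the predicted aligned error to see whether any nearby segment is confidently placed against the domain. Anything that packs against it should stay in the construct.

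Third, I will set the boundary a few residues beyond the folded region, taking care not to cut through a helix or strand. I will also choose a slightly longer version, since small changes at the ends can affect solubility and crystallisation. Both will omit any signal peptide and carry a cleavable purification tag.

Fourth, we will test expression on a small scale and use size-exclusion chromatography to choose a well-behaved sample for crystal screens.

In the construct record, I will note the search used and the depth and pLDDT of each region. I will describe the repeats as predicted to be disordered, which is a reasonable reading because some repeats really are. That leaves open how they behave in the assembled material, which would need measurements on that state. For crystallising the domain, her proposal is sound, and I will tell her to go ahead.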